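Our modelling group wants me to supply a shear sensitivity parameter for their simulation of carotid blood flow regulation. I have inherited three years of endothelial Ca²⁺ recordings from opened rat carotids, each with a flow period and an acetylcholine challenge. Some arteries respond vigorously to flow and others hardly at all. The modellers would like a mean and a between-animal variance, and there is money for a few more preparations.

The usual approach is to keep every artery that responded to acetylcholine and pool the flow data, but that filter admits tissue silenced at euthanasia. Pentoject, a pentobarbital formulation, can remove nearly the whole flow response despite washing, while most cells still respond to acetylcholine. Euthatal at an equal dose does not. A mixed archive could give me a falsely low mean and a variance that mostly reflects purchasing history. Here is my plan.

1. I will trace each recording to its euthanasia method and all drugs given, including brand, manufacturer, batch and excipients. An entry saying only "pentobarbital" counts as unknown.
2. I will collect reference arteries after rising CO₂ at the approved fill rate, confirming death by femoral exsanguination to protect the neck.
3. For any archived product still available, I will compare flow responses against CO₂ in a few rats, treating reformulations as new products.
4. I will make fresh saline with 5 mM glucose and 2 mM pyruvate. I will also check the old recipes, since omitting pyruvate costs roughly a quarter of the peak.
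5. I will apply 2–2.5 dyn/cm² without agonist. Shear is 6ηQ/(wh²), with viscosity η in poise, flow Q in cm³/s, and channel width w and fluid gap h in cm. Nearly every cell should respond, and do so again 20 minutes later.
6. I will tabulate the percentages responding to flow and to a separate 100 nM acetylcholine challenge. Two failures suggest injury or poor loading. Failure of flow alone sends me to the perfusion and drug records.

The parameter will come from CO₂ animals and validated products, selected by history rather than response size. I will report the remainder separately. The brand effect rests on one laboratory's work in young male rats, so I cannot assume it explains every quiet artery.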